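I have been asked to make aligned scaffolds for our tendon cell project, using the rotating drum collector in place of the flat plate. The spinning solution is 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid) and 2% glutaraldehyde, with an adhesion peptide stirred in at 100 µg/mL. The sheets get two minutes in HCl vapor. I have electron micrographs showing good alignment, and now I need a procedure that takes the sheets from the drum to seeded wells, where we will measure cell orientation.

I should make the first soak after curing 1 M NaOH, for 12 hours at room temperature. My instinct was to rinse off the acid, but curing only stabilizes the fibers. The blended peptide would leach into water or medium over about a day, leaving neatly aligned sheets no more adhesive than plain PVA. Collecting on a drum does nothing to secure it, and neither does adding more peptide.

My procedure will be as follows.

1. I will cure promptly after spinning and keep the sheets dry under vacuum.
2. Wearing gloves and goggles, I will put them straight into the corrosive NaOH for the full 12 hours, with no wetting beforehand, even to release them from the foil.
3. I will wash with medium until its pH stays at that of fresh medium.
4. I will mount them in eight-well plates and apply ultraviolet light for 12 hours.
5. After a 6-hour soak in DMEM at 37 °C, I will seed 30,000 to 100,000 cells in 500 µL per well.

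Fiber diameter and pore size should survive, though I will image the alignment again. To check retention, I will soak fluorescent-peptide sheets in water or NaOH for 24 hours and measure both sheet and liquid, with pH-matched standards and a dye-only alkali control. Treated sheets should lose little during another day in water.

For function, I will shake at 50 rpm for 10 minutes a few hours after seeding, then count attached and floating cells. Most cells cling weakly even to plain PVA, so unshaken counts would mislead me. My peptide-free controls need NaOH too, since alkali can itself alter adhesion.

I will also test extracts for toxicity and put any aldehyde quench after the base. The mechanism is unknown and retention over weeks is unproven, so longer cultures will need their own fluorescence check.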